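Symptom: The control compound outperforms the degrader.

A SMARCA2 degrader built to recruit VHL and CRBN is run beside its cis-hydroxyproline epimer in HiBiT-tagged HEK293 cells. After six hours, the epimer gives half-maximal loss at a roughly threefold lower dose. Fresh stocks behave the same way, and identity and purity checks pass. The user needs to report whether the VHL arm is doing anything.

Possible cause: Changing one stereocenter can raise intracellular exposure, letting CRBN alone outdo a parent that relies heavily on VHL. These curves leave VHL's role undetermined.

Remedy: Hold the compound constant. Compare the parent's degradation rate and potency in wild-type cells and matched VHL knockouts, and base your report on that difference.

Confirmation: Run CRBN NanoBRET on both compounds in intact and lysed cells, bracketing six hours. Divide each intact-cell IC50 by its lysed counterpart. Similar lysate binding with a lower quotient for the epimer points to an exposure advantage.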